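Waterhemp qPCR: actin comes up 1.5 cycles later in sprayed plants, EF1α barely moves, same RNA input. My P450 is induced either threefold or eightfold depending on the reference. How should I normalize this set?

Use EF1α for now, and treat threefold as your working result. With equal RNA input, a 1.5-cycle delay means that actin transcript fell about 2.8-fold, which accounts for almost exactly the gap between your two estimates. Herbicide injury often lowers actin expression, and dividing by a falling reference inflates induction. Averaging the two would just keep part of that bias.

To make the number defensible, I would do the following:

1. Plot the raw Cq values for each biological replicate. A consistent actin delay in sprayed plants points to regulation, whereas a shift driven by one or two samples points to bad preps. Check RNA integrity too, since degradation in injured tissue can affect amplicons unequally.

2. Run two or three more references on the existing cDNA. PP2A, SAND and a ubiquitin-conjugating enzyme are reasonable candidates, though they need validating in your material. Avoid photosynthesis genes and tubulin, which often respond to herbicides.

3. Check each primer pair with a five-point dilution series of pooled cDNA, aiming for 90 to 110% efficiency and a single melt peak. Keep sprayed and control samples on the same plate for each gene.

4. Choose references whose group means differ by less than about half a cycle. NormFinder is useful here because it accounts for treatment groups.

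5. Normalize to the geometric mean of the best two or three, using efficiency-corrected quantities. Do the statistics on the log scale and report fold change with a confidence interval.

If the new references follow EF1α, drop actin and say why. If they all follow actin, mRNA may be falling relative to total RNA, and I would sample earlier, before visible injury, with untreated controls harvested at the same time.

Should you have no material left, report about threefold against EF1α, show both references' Cq values, and note that normalizing to RNA input gives essentially the same answer. The P450 is induced either way.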